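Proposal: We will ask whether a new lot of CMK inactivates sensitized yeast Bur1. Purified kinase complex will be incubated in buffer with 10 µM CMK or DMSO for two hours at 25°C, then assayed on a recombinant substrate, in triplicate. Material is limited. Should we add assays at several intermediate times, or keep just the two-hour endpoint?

Review: A lone reading long after dosing gave me pause, since it can miss an effect that has since worn off. In liquid yeast cultures, Bur1 phosphorylation of its substrates can drop by 15 minutes and partly recover by 60–90. Not every lab finds this, so anyone using cultures should check. The probable explanation is that cells replace the blocked kinase while free inhibitor disappears.

Recovery requires either fresh enzyme or release of the inhibitor. Your tube contains purified protein with nothing to synthesize more, and the covalent block is irreversible. Whatever is inactivated early will still be inactive at two hours. Keep the single endpoint, compare it with the equally incubated DMSO sample, and spend your material on the triplicates.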